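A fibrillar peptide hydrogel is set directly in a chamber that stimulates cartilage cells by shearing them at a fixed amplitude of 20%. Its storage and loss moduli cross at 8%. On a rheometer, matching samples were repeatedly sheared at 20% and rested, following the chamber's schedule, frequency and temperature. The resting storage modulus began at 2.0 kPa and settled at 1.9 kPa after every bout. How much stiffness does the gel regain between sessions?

The chamber and rheometer impose the same strain. Resting G′ reflects the connected network, so recovered G′ reflects what survived or reconnected after that particular deformation. Dividing by the original modulus therefore gives recovery for that deformation.

This ratio can overstate healing when real use, such as spreading, reaches several hundred percent and probably breaks fibres that milder yielding spares. Testing must then extend to about 700%. Here the gel forms in place and never exceeds 20%, so the ordinary calculation holds: 100 × 1.9 / 2.0 = 95% recovery at 20% strain.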